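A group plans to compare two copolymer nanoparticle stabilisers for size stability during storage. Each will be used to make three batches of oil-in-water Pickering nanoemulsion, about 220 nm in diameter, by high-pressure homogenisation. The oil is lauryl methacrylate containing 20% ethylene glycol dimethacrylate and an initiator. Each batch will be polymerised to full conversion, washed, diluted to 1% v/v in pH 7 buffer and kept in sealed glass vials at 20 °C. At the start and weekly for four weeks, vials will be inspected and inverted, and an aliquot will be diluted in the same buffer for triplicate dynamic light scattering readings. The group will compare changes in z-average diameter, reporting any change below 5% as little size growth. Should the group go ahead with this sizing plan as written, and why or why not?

At first glance I like the sizing. Particles of 220 nm suit dynamic light scattering, three batches give real replication, and dilution in the storage buffer avoids changing the medium. Inversion should resuspend anything that has creamed or settled, and inspection should reveal large clumps that an aliquot might miss.

But what would make the diameter change? Following size over time tests an emulsion stabiliser because liquid droplets can coalesce or undergo Ostwald ripening. These droplets will be fully polymerised with 20% crosslinker before storage begins. They will be solid networks, unable to merge or pass oil between them, whichever stabiliser coats them.

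Could leftover monomer keep ripening going? Full conversion and washing dispose of that. Could the particles swell or degrade? A hydrophobic, crosslinked methacrylate should do very little of either in four weeks at pH 7 and 20 °C.

That leaves aggregation, which the stabiliser does influence and to which the z-average is sensitive. So the measurement is valid for the shelf life of the polymerised particles, though it cannot say which stabiliser better protects a liquid emulsion. Is that a mismatch? The stated aim is size stability during storage, and the material deliberately made, washed and stored is the polymerised dispersion. I take that to be the product of interest, so aggregation is the right thing to follow.

Is 5% a sensible threshold? It is 0.05 × 220 = 11 nm, comfortably above normal repeatability for a well-behaved dispersion. Dilution might break up loose flocs, but those would not be lasting size growth.

I would go ahead as written. I expect, with moderate confidence, that both stabilisers will show little growth, and a tie would be a legitimate result. My one precaution is to report it as colloidal stability of the polymerised particles, without extending the claim to the liquid nanoemulsions.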